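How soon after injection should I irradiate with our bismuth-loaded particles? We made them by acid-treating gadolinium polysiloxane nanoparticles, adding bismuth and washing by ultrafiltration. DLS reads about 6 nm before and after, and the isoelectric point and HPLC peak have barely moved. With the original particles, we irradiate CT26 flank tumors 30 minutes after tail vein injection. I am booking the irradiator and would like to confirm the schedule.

**Best answer:** Hold the booking, because those three matches do not establish equal clearance. Washing can strip out the smallest particles, and DLS, dominated by large ones, can overlook a 1–2 nm shift. Around the renal threshold of 6–8 nm, that may prolong circulation by hours.

Run both batches by Taylor dispersion with ICP-MS detection, fitting Gaussians to separate fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance, then diameter = kT/(3πηD) from thermal energy and viscosity.

Whatever the sizes, give each batch at treatment dose to CT26-bearing mice. Sample at least three per batch at 30 minutes, 1, 4 and 24 hours and 7 days. Measure both metals in blood, tumor, kidney, liver, spleen and tissue in the beam. **Irradiate once blood and neighboring tissue have cleared while tumor content stays high.** Tumor uptake can peak while circulating particles still endanger healthy tissue.

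If the schedules differ, add groups with identical timing before crediting bismuth. Evidence for the size explanation is thin, so let your own curves decide.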